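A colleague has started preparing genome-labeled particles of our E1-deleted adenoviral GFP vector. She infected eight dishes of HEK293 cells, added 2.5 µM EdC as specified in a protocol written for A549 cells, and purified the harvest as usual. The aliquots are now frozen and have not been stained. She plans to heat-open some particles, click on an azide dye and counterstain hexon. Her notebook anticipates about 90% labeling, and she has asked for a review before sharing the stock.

This stock probably contains almost no labeled genomes, and the 90% expectation should be withdrawn. Adenovirus replicates in HEK293 cells without usefully incorporating EdC, as it also does in HER911. Poor particle labeling is inferred from that, so she can check one aliquot against unlabeled vector. Heating cannot expose an analog that never entered the DNA.

She should repeat the preparation with 5-vinyl-2′-deoxyuridine (VdU) and obtain the intercalating probe acridine orange–6-methyl-tetrazine (AO-6MT). A conventional tetrazine is unlikely to give signal.

A coverslip pilot comes first, testing doses up to 50 µM for infectious yield and for VdU-dependent staining at sites marked by viral DNA-binding protein. Her GFP overlaps with acridine orange, so she must measure its contribution or change reporters.

She can then label from hour 4 through harvest. Purified particles should be fixed on polylysine, quenched, stained for hexon in far-red, and left in fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. The figure to report is the share of hexon spots above a threshold set with identically stained unlabeled vector.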